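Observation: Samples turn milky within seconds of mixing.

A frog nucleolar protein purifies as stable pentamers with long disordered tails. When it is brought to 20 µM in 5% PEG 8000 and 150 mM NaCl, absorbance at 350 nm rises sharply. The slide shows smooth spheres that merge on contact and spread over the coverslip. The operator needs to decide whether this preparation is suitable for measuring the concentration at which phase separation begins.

The routine procedure is to titrate the protein as purified into crowder, which can mislead when assembly hides the regions needed for condensation. In that case, intact oligomers collect into irregular aggregates and the protein is wrongly scored as unable to form droplets. One would then dissociate it with just enough urea, maintain that urea in the assay, and check against a mutant that cannot assemble.

Here the pentamers already give spheres that merge and wet glass. There is no false negative to explain, and the preparation is suitable as it stands. Adding urea would weaken the interactions being measured and could break up an oligomer that helps drive condensation.

Proceed with the routine titration.

1. Make twofold protein dilutions from 40 µM to 1.25 µM in buffer containing 150 mM NaCl.

2. Add an equal volume of 10% PEG 8000 in the same buffer to each. The final series runs from 20 µM to about 0.6 µM in 5% PEG.

3. Set up a protein-free blank and a matching series without PEG to establish background scattering.

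4. Hold everything at room temperature. Take the 350 nm reading five minutes after mixing, and collect differential interference contrast images ten minutes later.

5. Bracket the threshold between the highest concentration without droplets and the lowest with them, then repeat with finer spacing. Extend the series downward if every sample has droplets. Rely on the images, as sparse droplets may barely affect turbidity.

6. Repeat at lower and higher salt to see how the boundary moves.

7. Recheck fusion, or measure photobleaching recovery, in older samples, because droplets can gel over time.

Quote the threshold together with the PEG concentration, salt, pH and temperature. It describes the purified protein in this mixture and does not by itself establish how the protein behaves in a nucleolus.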